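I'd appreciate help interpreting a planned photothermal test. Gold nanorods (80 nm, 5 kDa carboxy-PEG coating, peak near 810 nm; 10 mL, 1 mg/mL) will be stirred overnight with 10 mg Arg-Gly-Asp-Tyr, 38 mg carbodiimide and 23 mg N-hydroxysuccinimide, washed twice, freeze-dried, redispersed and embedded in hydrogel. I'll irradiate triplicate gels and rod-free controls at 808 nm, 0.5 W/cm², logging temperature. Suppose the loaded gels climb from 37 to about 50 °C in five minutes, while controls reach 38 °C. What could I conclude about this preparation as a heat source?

Gold nanorods heat because light drives an oscillation of electrons along their long axis, and that energy passes rapidly into the surroundings. The resonant wavelength depends on aspect ratio, the local refractive index and how closely the rods approach one another. Yours start with a peak near 810 nm, well matched to an 808 nm laser.

Peptide coupling and freeze-drying could in principle move that peak or clump the rods. However, a four-residue peptide on the outside of a 5 kDa PEG layer should shift it by only a few nanometres, against a band roughly 100 nm wide or more. Severe clumping could have a larger effect, but it would generally weaken heating at 808 nm, and you are measuring temperature after every processing step. Any such loss is already included in your result and cannot undermine the heating you observe.

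The loaded gels rise by about 13 °C and the controls by about 1 °C. The controls account for absorption by water, gel and holder under the same beam, so roughly 12 °C is attributable to the rods. Provided your triplicates agree reasonably, that is far larger than ordinary temperature measurement error.

You could conclude that the finished preparation is an effective near-infrared heat source in this hydrogel. The rods retain enough absorption after conjugation, washing, drying and embedding to reach about 50 °C in five minutes at 0.5 W/cm². That exceeds the mild hyperthermia range of roughly 41–45 °C and reaches a temperature at which cells are generally killed within minutes.

Report the heating curves together with rod loading, gel volume and beam size, since these set the temperature reached. If you want mild hyperthermia, lower the power or loading, and if you want ablation, these settings are a reasonable starting point.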